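A T cell can kill a tumour cell without measurably dividing in response to it. Screens that select receptor chains by proliferation against tumour cells therefore discard useful ones, possibly because the tumour gives too little of the extra stimulation that division needs.

Likewise, an engineered Gs-coupled receptor in mouse hunger neurons can drive days of feeding without detectably raising c-fos, the customary activation stain. The reason is unknown, but the pattern is shared: the activity is real, while the consequence chosen to reveal it is missing.

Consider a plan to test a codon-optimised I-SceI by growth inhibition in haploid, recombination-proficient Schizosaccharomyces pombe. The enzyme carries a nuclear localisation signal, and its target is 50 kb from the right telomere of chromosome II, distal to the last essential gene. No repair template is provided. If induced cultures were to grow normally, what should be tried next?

A stronger promoter is tempting, but growth inhibition, like division or staining, is a further consequence that may never follow. Here the reason is known. The distal fragment is expendable, and the broken chromosome is degraded for about 19 kb until a repeat can recombine with another subtelomeric copy to gain a new end. Almost all cells recover, minus the target. A good construct could be abandoned, and more enzyme would not help.

Since growth cannot report cutting here, first measure cutting itself. Sample during the first hours of induction and run quantitative PCR across the target, normalised to an uncut locus, with an inactive enzyme as the control. If cutting is efficient, keep the construct. Then move the target to an internal position such as lys1, or put a marker beyond the present site and score its loss.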